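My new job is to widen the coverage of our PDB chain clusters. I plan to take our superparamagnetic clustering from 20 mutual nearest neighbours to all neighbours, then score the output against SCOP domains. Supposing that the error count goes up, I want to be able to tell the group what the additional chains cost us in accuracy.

These error counts come from reclustering every chain, so old assignments can change too. On PDB, this jump adds a few percent coverage and over a third more errors, mostly among previously clustered chains. About nine in ten newcomers are labelled correctly, so charging the whole increase to them would mislead the group.

I'll raise K through 2, 6, 20, 64 and all instead. After each round, I'll freeze the leaf clusters, which melt without splitting into sizeable subclusters, and carry forward only each leaf's most central member plus the unassigned chains.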